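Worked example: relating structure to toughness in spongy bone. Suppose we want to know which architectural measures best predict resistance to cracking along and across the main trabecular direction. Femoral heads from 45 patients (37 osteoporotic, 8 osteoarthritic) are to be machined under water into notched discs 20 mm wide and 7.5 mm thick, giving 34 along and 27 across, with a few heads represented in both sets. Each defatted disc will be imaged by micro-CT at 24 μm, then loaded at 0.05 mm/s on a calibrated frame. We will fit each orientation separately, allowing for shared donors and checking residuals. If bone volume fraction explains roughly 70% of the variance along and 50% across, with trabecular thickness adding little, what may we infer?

Bone volume fraction sets how much material a crack must break, so a strong association with toughness is mechanically reasonable. Thickness tends to rise with volume fraction, so its small added contribution means that it carries little separate information, although it may still matter physically.

Because the two sets come mostly from different donors, they could differ in structure, and a narrower spread of volume fraction alone would lower the explained variance. With equal slopes and residual scatter, a fall from 70% to 50% would need a spread roughly a third narrower. Both sets come from one patient pool, so a systematic difference that large is not expected, and the scans will show it directly. It would not undo the association within either set. Sampling uncertainty matters more for that comparison, since with 34 and 27 discs the gap is only a little over one standard error.

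The supported inference is that bone volume fraction is a substantial predictor of cracking resistance in both orientations, and that thickness adds little once it is known. This applies to defatted, mainly osteoporotic femoral head bone at this specimen size and loading rate. The fit appears tighter along the trabeculae, but these figures do not establish a true directional difference in predictive strength.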